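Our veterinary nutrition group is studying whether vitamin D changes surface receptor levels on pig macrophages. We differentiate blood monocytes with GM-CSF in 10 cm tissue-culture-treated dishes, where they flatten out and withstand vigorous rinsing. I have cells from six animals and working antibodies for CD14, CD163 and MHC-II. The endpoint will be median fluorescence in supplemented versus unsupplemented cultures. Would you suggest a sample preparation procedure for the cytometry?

The usual choice is Accutase at 37°C until the cells let go, but that can reduce the signal you intend to measure. In tightly attached mouse GM-CSF macrophages, warm digestion lowers CD11b staining, probably through proteolysis, while ten minutes at room temperature largely preserves it. The evidence is limited even in mice, so treat the following as a starting point that needs validating for pig cells and each of your antibodies.

1. Prepare paired dishes from several animals, with and without vitamin D. Identical handling does not ensure identical signal loss in the two conditions.
2. Rinse every dish with PBS free of calcium and magnesium.
3. Cover one dish of each pair with 4 mL of room-temperature Accutase and leave it on the bench for ten timed minutes. This step matters most. Attached cells are no reason to warm the dish or wait longer.
4. Pipette the released cells into cold medium containing 10% serum. Gently scrape the remainder into cold PBS, rinse the dish, and pool it all so that the most adherent cells are represented.
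5. Give the partner dish EDTA on ice for 15 minutes, then scrape it. This is your enzyme-free reference.
6. Centrifuge both samples at 300 × g for ten minutes, wash, and stain with your panel and a viability dye.
7. Using matched live-cell gates, divide each marker's Accutase intensity by its EDTA intensity, separately for each condition. Where the ratio sits below one by more than replicate variation, shorten the digestion and recheck, or adopt EDTA.
8. Compare survival and subset frequencies. Even brief digestion may shift subsets, while enzyme-free harvesting kills some cells and may lose subsets itself. Density-gradient debris removal can improve the live fraction if needed.

Use one dish type throughout and report it. Untreated plastic may ease release, but it can also change macrophage phenotype.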